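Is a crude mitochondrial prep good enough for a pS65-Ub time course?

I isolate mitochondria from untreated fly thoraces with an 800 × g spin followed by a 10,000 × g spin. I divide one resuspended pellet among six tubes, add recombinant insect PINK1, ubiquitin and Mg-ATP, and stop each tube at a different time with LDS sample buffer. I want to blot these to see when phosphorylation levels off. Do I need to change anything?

Your prep is fine for this. Crude isolation causes trouble when you are measuring pS65-Ub that accumulated inside a living parkin-null fly. There, the marked mitochondria are swollen and broken, and probably end up in fractions that get thrown away. That measurement calls for lysing the entire animal in detergent.

In your assay, the kinase makes the signal after isolation is over. Every tube starts from the same suspension, and you stop the complete reaction without discarding anything. No spin has a chance to remove the product selectively.

Carry on as planned. Mix the suspension gently as you dispense it, since mitochondria settle, and keep the temperature and enzyme concentration identical across tubes. Include a zero-time sample to show any starting signal, plus a reaction without added kinase. Load equal volumes, check loading with a total-protein stain, and plot background-subtracted pS65-Ub against time.

Before you call a plateau, run a dilution series of the strongest sample to make sure that the blot itself has not saturated.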